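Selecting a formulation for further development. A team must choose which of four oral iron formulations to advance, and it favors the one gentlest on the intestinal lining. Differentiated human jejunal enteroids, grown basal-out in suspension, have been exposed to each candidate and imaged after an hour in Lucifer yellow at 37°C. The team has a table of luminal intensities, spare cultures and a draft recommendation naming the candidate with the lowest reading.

The lowest reading could belong to the most damaging candidate. These enteroids can secrete Lucifer yellow into their lumens, probably through apical BCRP, and intact junctions keep it there. Base the selection on retention, using the following procedure.

1. Verify orientation by staining actin or ZO-1. Apical-out enteroids pump toward the bath and should be scored by exclusion. Tally small, round, thin-walled enteroids separately, as their barriers may be immature.

2. Run an untreated loading time course. Accumulation rests on limited evidence, and results differ across laboratories, so establish it locally. Where transport is weak, exclusion may remain valid.

3. Preload each group with 100 µM dye at 37°C until the signal levels off, taking 30 minutes as a starting point.

4. Image about 40 enteroids per group repeatedly for 90 minutes in calcium-containing medium. Calculate R = luminal intensity/adjacent bath intensity. Retention is R(t)/R(0), with zero at the end of loading.

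5. Add EDTA in excess of the divalent cations and reimage after 30 minutes. Sealed lumens should dim sharply, with R approaching one while dye remains in the bath.

6. Choose a retention cutoff separating untreated from EDTA-treated populations. Count enteroids as intact when they load, retain and release. Record those that never load as indeterminate.

7. Look for small leaks hidden by continued pumping. Remove bath dye from parallel samples and follow background-subtracted luminal intensity as a fraction of its initial value.

8. Load another sample with the BCRP inhibitor Ko143, since the pump's role is inferred. If a formulation suppresses loading, 4-kDa dextran exclusion offers a second assessment, although it can miss small defects.

Favor the formulation whose retention and intact fraction stay closest to those of untreated cultures. A candidate that leaves many lumens unloaded cannot be called gentle until leakage has been distinguished from reduced transport.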